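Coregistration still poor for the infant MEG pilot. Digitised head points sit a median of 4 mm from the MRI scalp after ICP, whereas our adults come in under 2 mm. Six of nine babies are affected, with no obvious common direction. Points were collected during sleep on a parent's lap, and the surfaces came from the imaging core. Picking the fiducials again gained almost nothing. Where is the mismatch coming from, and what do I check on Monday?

My best bet is head movement during digitisation, either untracked or with a reference sensor that slipped. A sleeping baby moves with the parent, and ICP cannot undo movement between points. Next come faulty scalp surfaces, since adult extraction tools often misplace infant skin, and then growth between MRI and MEG.

On Monday, start by overlaying all nine surfaces on their own MRIs, because that is the quickest way to separate these. They should follow the skin to about a voxel. If the six bad ones wander, ask the core what they ran, and rebuild by thresholding head from air on the T1, keeping the largest component, filling holes and smoothing lightly. If they used FSL betsurf with both T1 and T2, compare a T1-only run too. Adding T2 can worsen local scalp errors in newborns, though that alone is unlikely to explain a 4 mm median.

If the surfaces are good, plot signed residuals on the head and in collection order. Jumps, drift or separate shells of points indicate movement, and you may rescue those sessions by fitting only a stable stretch that includes the head position coils. Points mostly outside the scalp suggest growth or cap thickness. Check the dates, since a young infant's head radius grows about 3 mm a month, then scale the MRI to the circumference on MEG day or allow for the cap. Scattered outliers suggest the stylus lifted, and can be dropped.

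For the next baby, fix the reference sensor securely to the head, have a second person steady it, and digitise the fiducials and coils at both start and finish. Repeat if they differ by more than about 2 mm. With an electromagnetic digitiser, use a wooden or plastic chair and remove the parent's phone and metal items. Digitising a doll on a nonmetal table, then on a lap in your usual chair, tests the setup without costing you a nap.

For sessions you cannot rescue, use the fiducial alignment and flag the lower accuracy. Don't judge success by the residual alone, because a round infant head can fit well while rotated. Including brow and nasal bridge points helps prevent that.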